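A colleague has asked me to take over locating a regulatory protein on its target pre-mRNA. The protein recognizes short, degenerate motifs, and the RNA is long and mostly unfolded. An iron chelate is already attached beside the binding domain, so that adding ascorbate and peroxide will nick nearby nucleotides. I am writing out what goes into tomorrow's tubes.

Above all, I'll put 9% splicing-competent nuclear extract into the binding mix, with roughly 1 µM conjugate per 0.1 µM RNA, 1 mM ATP and 20 mM creatine phosphate. Buffer alone would spare more radicals, but would leave every marginal site open to nicking. The extract's proteins probably fill those sites, letting true contacts stand out. Since this is only lightly tested, I'll try several doses with and without extract, then keep the condition that most reliably lifts bands above a matched, mock-conjugated cysteine-free control.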